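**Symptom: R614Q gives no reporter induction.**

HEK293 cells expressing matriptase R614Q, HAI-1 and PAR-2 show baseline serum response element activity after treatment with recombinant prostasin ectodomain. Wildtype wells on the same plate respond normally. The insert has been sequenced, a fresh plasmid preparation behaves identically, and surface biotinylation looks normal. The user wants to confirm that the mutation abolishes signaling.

The ectodomain has no membrane anchor. Soluble prostasin stimulates wildtype but can miss functional R614Q, probably because the zymogen needs its partner in the same membrane. None of the checks above detects this.

Omit the protein and cotransfect 100 ng of full-length, active prostasin plasmid per well of a 24-well plate, leaving HAI-1 unchanged. Run S238A prostasin and S805A matriptase as negative controls. Divide each firefly/Renilla ratio by its matching no-matriptase value. Expect R614Q to signal roughly like wildtype. If it stays flat, troubleshoot the assay before concluding anything about cleavage.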